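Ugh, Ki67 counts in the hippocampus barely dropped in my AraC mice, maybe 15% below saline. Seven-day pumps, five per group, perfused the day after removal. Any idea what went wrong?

My best bet is weak AraC exposure in the hippocampus, possibly compounded by rebound after removal. Stain the SVZ in the same brains first: strong depletion there suggests the drug arrived but did too little in the dentate, while a normal SVZ suggests failed delivery.

1. The dentate may have been underdosed, as it is usually harder to suppress than the SVZ. Compare the two hemispheres. A common starting point is fresh 2% AraC in saline at about 0.5 µl/hour into the ventricle, and extending to 10 to 14 days with a suitable pump may help.
2. Proliferation may have restarted. AraC clears quickly and spares quiescent stem cells, so perfuse with the pump still running.
3. Ki67 may understate the block, because cells stalled in S phase can remain positive. Check doublecortin in existing sections, and next time give BrdU at 100 mg/kg two hours before perfusion.
4. Delivery may have failed in some mice. Look at individual counts, cannula tracks and any records of residual volume or disconnected tubing. Prime the next pumps in saline at 37°C.

With five per group, 15% could easily be noise, so pilot the changes in three or four mice per group before scaling up. If the SVZ empties but the dentate still resists, consider temozolomide, focal irradiation or GFAP-TK mice with valganciclovir.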